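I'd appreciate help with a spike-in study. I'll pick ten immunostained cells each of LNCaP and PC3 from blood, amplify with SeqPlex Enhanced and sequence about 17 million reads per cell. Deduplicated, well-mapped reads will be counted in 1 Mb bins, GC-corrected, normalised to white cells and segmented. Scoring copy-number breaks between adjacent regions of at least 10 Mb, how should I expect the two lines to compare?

Let's follow one cell. It sits in blood, is stained, waits to be picked and is lysed. Stress can change its transcription within minutes, but its chromosomal gains and losses stay put. Apoptosis or replication could make coverage ragged, although that would have to affect most cells of one line to reverse our comparison. With intact nuclei selected, we expect occasional outliers.

Next its DNA is amplified and sampled. Could too few reads invent or hide breaks? Spreading 17 million over about 3,000 bins gives roughly 5,700 each. Even if filtering leaves a fifth, counting noise is about 3% per bin, whereas one copy in a tetraploid cell shifts the signal by 25%, sustained across at least ten bins. Depth is ample. Uneven amplification will matter more, but GC correction, white-cell normalisation and the 10 Mb rule should suppress most of it.

We should therefore expect PC3 to score clearly higher, roughly a few dozen breaks per cell against ten to twenty for LNCaP, depending on segmentation. PC3 is extensively rearranged, while near-tetraploid LNCaP has fewer large segmental changes, and genome doubling itself adds no breaks. Both should exceed white cells, which should score near zero.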